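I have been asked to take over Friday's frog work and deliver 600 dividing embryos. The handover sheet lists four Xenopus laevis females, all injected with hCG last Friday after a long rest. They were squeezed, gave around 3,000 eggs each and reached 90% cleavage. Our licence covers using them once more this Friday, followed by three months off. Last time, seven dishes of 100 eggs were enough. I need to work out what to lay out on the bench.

These are the same frogs only seven days after ovulation, so I should not carry that 90% forward. I have little reason to worry about supply, as a second induction usually releases about as many eggs as the first. Any shortage is more likely to appear after I add the sperm.

My working proportion is 0.65 × 0.90, or about 0.58. Seven dishes would leave me with only about 410 embryos. I need 600 / 0.58, a little over 1,000 eggs, so I will lay out eleven dishes, labelled by female and shared among all four. I will count cleaving eggs as soon as I can and inseminate more if a clutch disappoints.

I trust the egg forecast more than the cleavage forecast. The decline is not firmly established, and applying it to squeezed eggs with such a high starting rate is an extrapolation. I will log both weeks over several cycles, with rested females on the same sperm where possible, and replace 0.65 with our own ratio of the means.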